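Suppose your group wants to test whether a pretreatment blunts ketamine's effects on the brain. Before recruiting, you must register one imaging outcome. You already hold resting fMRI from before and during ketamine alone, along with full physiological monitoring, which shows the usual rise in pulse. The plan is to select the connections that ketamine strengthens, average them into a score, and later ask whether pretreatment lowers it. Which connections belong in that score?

Notice the rise in pulse. The drug has changed the body, and that can leave structured artefacts which survive regression of your recordings and pass for connectivity. A pretreatment that merely calms the circulation could then lower your score.

Even the sign is uncertain. With ketamine, tissue or physiological regression can produce mostly increases, whereas removing noise found by spatial independent component analysis, or ICA, produces mostly decreases. The increases that remain may be largely different connections.

So before selecting anything, regress out inspected ICA noise components together with motion and physiology. Repeat with physiology alone, tissue signals alone and ICA alone, keeping motion throughout. Then pad the tissue model with phase-randomised versions of the ICA and physiological regressors, each correlating with its source below 0.1 in magnitude. If padding imitates ICA, suspect nonspecific signal loss.

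Test the Fisher-transformed differences with false discovery rate correction, and build your score from changes that agree across pipelines. If few agree, favour ICA, acknowledge that it can overclean, and register the outcome as pipeline-dependent.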